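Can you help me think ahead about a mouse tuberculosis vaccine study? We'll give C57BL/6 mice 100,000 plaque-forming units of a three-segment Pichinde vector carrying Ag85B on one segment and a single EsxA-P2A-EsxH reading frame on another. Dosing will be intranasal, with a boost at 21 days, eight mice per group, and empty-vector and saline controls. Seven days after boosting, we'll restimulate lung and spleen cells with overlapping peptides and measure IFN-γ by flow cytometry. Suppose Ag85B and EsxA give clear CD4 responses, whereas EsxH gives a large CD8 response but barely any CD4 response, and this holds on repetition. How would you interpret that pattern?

EsxH sits downstream of P2A, so one might suspect poor expression. However, its large CD8 response shows that it is translated and presented, and the EsxA CD4 response shows that this reading frame can support CD4 priming.

The pattern fits the epitope preferences of C57BL/6 mice. Their only classical class II molecule, I-Ab, presents strong epitopes from Ag85B and the EsxA N-terminus. EsxH (TB10.4) instead contains a dominant Kb-restricted CD8 epitope, IMYNYPAM, and is a comparatively weak CD4 antigen in this strain.

I would conclude that all three antigens are immunogenic, with the CD4/CD8 split most likely set by the H-2b haplotype. It gives you no reason to redesign the construct.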